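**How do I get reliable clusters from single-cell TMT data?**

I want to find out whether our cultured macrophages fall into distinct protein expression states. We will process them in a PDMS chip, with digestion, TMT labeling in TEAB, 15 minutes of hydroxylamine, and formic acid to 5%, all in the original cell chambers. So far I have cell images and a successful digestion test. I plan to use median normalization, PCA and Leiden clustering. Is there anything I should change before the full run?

**Accepted answer**

What stands out is that your hydroxylamine and formic acid meet inside PDMS. That sequence can darken channels and generate bubbles, which block flow or push liquid out. A cell that loses much of its sample will have extra missing values and could land in a spurious cluster. Median normalization cannot restore those peptides.

Switch the quencher to Tris. For every three volumes of labeling reaction, add one volume of 200 mM Tris at pH 8. Shake for an hour, as mixing alone may outlast your present 15 minutes. Then add four volumes of 10% formic acid before pooling and C18 desalting. Your chambers need to hold about 2.7 times the labeling volume.

Keep your TEAB. Bicarbonate is a natural suspect for gas, but the Tris quench works with it present.

This advice comes from qualitative experience on one platform, so photograph a cell-free run and confirm that acid leaves the chambers clear. Also add unlabeled peptide after the Tris hour. If it gains tags, quench longer or use more Tris before committing your cells.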